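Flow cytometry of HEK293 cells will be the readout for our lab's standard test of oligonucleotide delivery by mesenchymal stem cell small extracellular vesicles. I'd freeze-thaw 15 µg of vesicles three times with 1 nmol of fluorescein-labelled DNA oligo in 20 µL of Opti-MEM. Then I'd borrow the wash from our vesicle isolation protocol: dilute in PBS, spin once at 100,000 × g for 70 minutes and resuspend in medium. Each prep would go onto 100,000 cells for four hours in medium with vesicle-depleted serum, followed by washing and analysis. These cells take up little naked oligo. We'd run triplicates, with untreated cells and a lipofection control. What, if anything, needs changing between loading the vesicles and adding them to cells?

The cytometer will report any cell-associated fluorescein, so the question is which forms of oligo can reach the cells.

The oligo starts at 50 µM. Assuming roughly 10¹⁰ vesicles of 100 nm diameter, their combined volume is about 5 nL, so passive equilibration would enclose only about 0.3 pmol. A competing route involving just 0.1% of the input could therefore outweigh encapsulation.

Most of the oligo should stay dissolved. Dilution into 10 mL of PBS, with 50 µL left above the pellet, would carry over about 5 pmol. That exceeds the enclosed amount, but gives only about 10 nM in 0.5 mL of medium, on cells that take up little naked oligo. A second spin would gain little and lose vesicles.

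The first spin deserves the same accounting, since the estimated cargo is only a fraction of a picomole before any loss. Pelleting 15 µg from a large volume exposes it to adsorption, incomplete sedimentation and accidental aspiration. The resulting weak signal would be indistinguishable from failed delivery, and the planned controls do not measure recovery.

These considerations establish a vulnerability but cannot supply a yield. The size of the problem is suggested by limited experimental evidence on small preparations, in which even one re-pelleting can all but abolish vesicle-associated fluorescence. Vesicle loss is the probable cause, although cargo release has not been excluded. A comparison of spun and unspun preparations on aldehyde/sulfate capture beads would expose it, and should precede adoption of any wash.

Purification is unnecessary for this readout, because naked oligo enters these cells poorly and its contribution can be measured. The ultracentrifugation should therefore be removed. Add the complete loading mixture to the cells in a final 250 µL, giving 4 µM total oligo, and run vesicle-free oligo, treated identically, at that same concentration. Fluorescence above this control indicates vesicle-dependent association or uptake, though it does not prove encapsulation or cytosolic delivery.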